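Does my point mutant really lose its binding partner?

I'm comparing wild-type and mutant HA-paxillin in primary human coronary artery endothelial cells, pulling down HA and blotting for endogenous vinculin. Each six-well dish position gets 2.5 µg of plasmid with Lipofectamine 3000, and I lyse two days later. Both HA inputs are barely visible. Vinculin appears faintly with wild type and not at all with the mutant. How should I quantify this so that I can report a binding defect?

You can't infer a defect yet. With bait near the detection limit, a small expression difference could erase the vinculin band. Raise expression first.

These cells probably detect plasmid through cGAS–STING, activating TBK1/IKKε and an interferon response that suppresses the transgene. More DNA is therefore unreliable. Temporarily blocking those kinases with MRT67307 gives around four- to fivefold more protein in aortic endothelium, though you need to confirm the benefit in coronary cells.

1. Plate about 200,000 cells per well in complete medium, aiming for 80–90% confluence tomorrow.
2. Cut the plasmid to 500 ng per well, or 2.5 µg per million cells. Dilute it with 1 µL P3000 in 250 µL Opti-MEM, and mix with 3.75 µL Lipofectamine 3000 in another 250 µL. Let it stand for 10 minutes.
3. Bring the culture to 5 µM MRT67307 just before the complexes go on.
4. Rinse at 4 hours, earlier if cells look stressed, since prolonged contact with complexes can kill them. **Refeed with medium containing 5 µM MRT67307.** Omitting this second dose loses the benefit.
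5. Wash the drug out at about 24 hours, and lyse at about 48 hours.

Pilot this with inhibitor from zero to 5 µM at 500 and 1,000 ng DNA. Pick the lowest doses giving solid HA bands and healthy monolayers. Stain for HA to count positive cells, which a blot cannot do, and check that wild-type paxillin localizes to focal adhesions and responds normally to a familiar stimulus.

Then treat wild type, mutant and empty vector identically. Using unsaturated blots, subtract the empty-vector vinculin background, divide by the HA recovered, and compare across independent transfections. A lower ratio with similar bait levels supports weaker association.

Recovery after washout is inferred rather than directly established, so verify it before extending this to inflammation, autophagy or metabolism.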